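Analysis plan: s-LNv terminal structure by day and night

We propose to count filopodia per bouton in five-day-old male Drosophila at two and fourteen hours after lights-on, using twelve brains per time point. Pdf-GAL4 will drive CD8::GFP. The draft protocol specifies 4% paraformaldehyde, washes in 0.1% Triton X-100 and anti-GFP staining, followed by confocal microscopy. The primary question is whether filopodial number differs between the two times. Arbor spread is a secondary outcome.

A quick count from the stained brains could wrongly portray the boutons as nearly smooth at both times. Many filopodia can vanish from view after this protocol despite a well-preserved arbor, so similar counts would not establish that morning and night are alike. We therefore amend the design.

1. The primary outcome will come from unfixed brains. Each will be dissected, mounted in saline and imaged immediately for native CD8::GFP, with the same delay at both time points. We will keep the membrane label because cytoplasmic reporters can fail to show filopodia even in living brains.
2. The saline will be filtered and will contain 103 mM NaCl, 3 mM KCl, 5 mM TES, 8 mM trehalose, 10 mM glucose, 26 mM NaHCO3, 1 mM NaH2PO4, 4 mM MgCl2 and 1.5 mM CaCl2.
3. Beforehand, a blinded scorer will assess identical terminals live, after fixation only and after detergent and staining. Unfixed controls will spend matching periods in saline. This will identify where counts decline and whether detergent-free fixation is usable. Rising counts in the controls will prompt a review of the preparation before we continue.
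4. Spread will be measured in separate cytoplasmic Pdf-RFP flies lacking CD8::GFP. In fixed brains, the daily change is weak or undetectable with the genotype in our draft.
5. For spread, heads will be gently agitated in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature and then dissected. We exclude still fixation on ice and whole-fly fixation after ethanol de-waxing, each of which distorts about three quarters of brains. A single mounting medium will keep length and complexity comparable.

With the brain as the unit of analysis, we will test the filopodial difference on fresh images alone and reserve fixed images for spread.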